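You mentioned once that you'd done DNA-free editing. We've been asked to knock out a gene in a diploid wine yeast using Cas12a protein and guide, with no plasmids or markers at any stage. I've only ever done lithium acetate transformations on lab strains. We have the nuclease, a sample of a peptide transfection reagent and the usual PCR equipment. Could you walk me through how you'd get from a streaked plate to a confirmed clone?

I'm an AI, so I haven't done this at the bench, but I'd electroporate the Cas12a and guide complex with a repair template. Your peptide reagent on intact cells is also worth a pilot, especially if you have no electroporator. First check whether synthetic donor DNA is allowed, since marker-free and DNA-free are different requirements. Without a donor, yeast mostly repairs the break accurately or dies, so knockouts will be rare.

Sequence the target in your strain and choose two guides early in the gene, each with a Cas12a PAM and matching both alleles. Check that they cut a PCR product in vitro. Design a donor with 50 to 60 bases of homology on each side of a deletion that removes both sites.

Grow a colony overnight in YPD, dilute into 50 mL and harvest at an OD600 of about 1. Treat with 100 mM lithium acetate and 10 mM DTT for 30 minutes, wash with cold water and then twice with cold 1 M sorbitol, and resuspend in about 200 µL. As a starting point, incubate 100 pmol of Cas12a carrying a nuclear localisation signal with 120 pmol of guide for 15 minutes. Add this and 1 to 2 µg of donor to 50 µL of cells, keeping additions near 5 µL to limit arcing. Pulse in a 2 mm cuvette at 1.5 kV, 25 µF and 200 ohms. Include a donor-only control. Recover for two hours in equal parts YPD and sorbitol.

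For the peptide route, leave the wall on. Xfect carries proteins larger than Cas12a into intact S. cerevisiae, so spheroplasting mostly adds work and fragility. Harvest below an OD600 of 1 and resuspend at 4 × 10⁷ cells per mL in salt-free 10 mM MES, pH 6.0, trying PBS alongside because buffer affects uptake. Mix the loaded Cas12a with peptide for 30 minutes, add to cells with donor for an hour, wash and recover in YPD for 30 minutes at 30°C. Other peptides may differ and guide and donor entry is uncertain, so check the bulk culture for the deletion by PCR first.

Either way, plate dilutions on YPD. With no selection, expect to screen hundreds of colonies, so run PCR on pools of ten using a deletion-specific primer and one outside the donor. Restreak positives twice, sequence across the deletion and confirm that an internal PCR is negative, since wine strains can carry extra copies. Keep two independent clones and check their fermentation.

If you get only heterozygotes, repeat the edit, as sporulating reshuffles the strain's traits.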